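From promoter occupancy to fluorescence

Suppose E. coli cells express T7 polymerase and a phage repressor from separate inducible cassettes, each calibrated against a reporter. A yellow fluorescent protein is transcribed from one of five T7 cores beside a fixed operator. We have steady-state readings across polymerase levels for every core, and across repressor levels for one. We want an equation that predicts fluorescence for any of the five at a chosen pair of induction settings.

Let T and R be polymerase and repressor levels, and define drive as x = T/K_A, where K_A characterizes the core. Treat the promoter as empty, polymerase-bound or repressor-bound, with weights 1, x^m and (R/K_R)^n. Multiplying the active fraction by maximum α and adding background β gives

G = β + αx^m/[1 + x^m + (R/K_R)^n].

This predicts that enough repressor brings every core to β. Real floors lie higher, by an amount proportional to drive, so a larger constant cannot repair it. We need

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The addition is empirical. Transcription before repressor rebinds after replication might explain it, but that is untested. It stays outside the fraction because leak continues growing after activation saturates.

Setting R to zero lets the polymerase curves determine α, β, m and each K_A, with m left free. Making R large leaves G = β + δx, so the repression plateau yields δ = (floor − β)/x, while the transition yields K_R and n.

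These last three parameters transfer between cores sharing the operator arrangement. Check by plotting other cores' floors minus β against x, expecting one line through the origin.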